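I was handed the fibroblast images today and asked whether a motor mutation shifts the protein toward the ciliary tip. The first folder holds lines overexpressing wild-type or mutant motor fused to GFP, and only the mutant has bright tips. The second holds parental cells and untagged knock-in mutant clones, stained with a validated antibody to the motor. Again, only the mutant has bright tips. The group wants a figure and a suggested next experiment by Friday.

What could make this misleading? With an overproduced fusion, I have to consider that GFP might help hold the mutant wherever it becomes concentrated. The wild type could carry the same tag and escape simply because less of it gathers there. If I had only the first folder, I would ask for both proteins to be rebuilt with an unrelated monomeric tag before interpreting anything.

The knock-in cells answer that concern, though. Their motor has no tag, comes from its own promoter and still collects at the tip. GFP cannot be causing a pattern in cells that lack it, so I don't need new constructs.

I'll do the ordinary analysis. I'll trace each cilium from base to tip, take mean intensities and divide the background-subtracted tip signal by the background-subtracted shaft signal. I'll show each clone separately and lead the figure with the antibody data. For the next experiment, I'll propose two-color movies with a transport marker, to begin separating increased delivery from retention or poor retrieval.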